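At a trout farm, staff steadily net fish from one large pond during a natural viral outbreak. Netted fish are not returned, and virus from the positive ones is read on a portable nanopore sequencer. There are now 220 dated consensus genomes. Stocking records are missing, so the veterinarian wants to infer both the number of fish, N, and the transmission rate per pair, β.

With S susceptible and I infected fish, lineages split at rate βSI. Initially S ≈ N, so growth reveals only βN, whichever sequencer is used. Errors can therefore offset each other. Default-prior birth-death SIR fits in BEAST2 v2.1.3 can yield N about five times too large and β ten times too small, although this direction is unexplained.

As susceptibles dwindle, branching slows, imprinting N on tree shape. Matching shapes through approximate Bayesian computation can recover both parameters better.

Comparison requires a common footing, so randomly prune ten simulated trees per proposal to the size of your rooted, dated maximum-likelihood tree. Ladderize each tree and divide by its mean branch length.

Subtrees match when their branches and descendants match, suggesting Δ = 0.35·exp(−d²/2)(1 + Δleft)(1 + Δright), with d² the summed squared child-branch differences and Δ zero for tips or unlike configurations. Summing over node pairs gives K; averaging K(A,B)/√[K(A,A)K(B,B)] gives k.

Since mean squared distance is 2(1 − k), flat priors and symmetric proposals give acceptance probability min(1, exp[2(k_new − k_old)/τ]). Iterate to t = 10,000 with τ = 0.01 + 0.01·exp(−0.0025t).

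BEAST2 remains preferable for removal and sampling rates. Evidence is sparse and mixed across labs, so verify both methods on simulated pond alignments.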